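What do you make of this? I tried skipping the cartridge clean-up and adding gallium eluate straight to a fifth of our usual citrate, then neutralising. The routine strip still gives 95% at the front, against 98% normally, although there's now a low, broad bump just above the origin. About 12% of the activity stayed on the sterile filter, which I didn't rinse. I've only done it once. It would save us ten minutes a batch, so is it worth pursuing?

It's worth one more experiment, but I wouldn't use that version. The bump and filter loss suggest hydrolysed or colloidal gallium. If you sampled after filtration, the 95% flatters it, as only about 84% of the activity ended up as product. Some filter activity may just be trapped liquid, but ten minutes saves only about 10% in decay.

Most likely there was too little citrate to protect the gallium during neutralisation. Local pH overshoot or metals normally removed by the cartridge could also contribute. You changed two things, so separate them:

1. Split an eluate and compare direct and purified portions, each with full and one-fifth citrate, matching final volumes and pH.
2. Add the base slowly with good mixing, always after the citrate.
3. Run strips before and after filtration, and again an hour later.
4. Rinse each filter with 1 to 2 mL of saline and measure it. Trapped solution washes out, while colloid mostly stays.

If your routine strip is paper in aqueous acetate, some free gallium may run with the product and inflate the purity. This varies between labs, so run plain eluate too. If any reaches the front, switch to iTLC-SG and repeat that check.

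If direct eluate with full citrate matches your routine product, confirm it over three batches, including germanium-68 breakthrough and metal content, since you've removed a purification step. If only the purified portions work, keep the cartridge.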